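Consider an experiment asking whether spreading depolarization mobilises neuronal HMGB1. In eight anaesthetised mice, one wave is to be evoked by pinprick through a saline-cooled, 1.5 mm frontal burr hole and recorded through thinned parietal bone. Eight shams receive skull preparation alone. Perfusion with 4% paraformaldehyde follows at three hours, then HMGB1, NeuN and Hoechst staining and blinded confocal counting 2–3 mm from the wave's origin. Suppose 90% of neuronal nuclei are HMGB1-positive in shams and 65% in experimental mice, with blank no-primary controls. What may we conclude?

Let's start with what this preparation relies on. Classical spreading depolarization methods were developed in the smooth cortex of rabbits and rats, where a small stimulus launches a wave that travels well beyond the injury. Mouse cortex is also smooth and propagates waves readily, but it is smaller and lies under thinner bone. We should therefore ask whether we still have enough distance from the wound, and whether surgery leaves the cortex undisturbed.

The wound deserves thought because damaged cells release HMGB1, and our shams have no pinprick. To explain the result, however, it would have to empty the nuclei of an additional quarter of all neurons 2–3 mm away within three hours. A pinprick damages tissue over roughly a few hundred micrometres, and substances diffusing from so small a source are heavily diluted and cleared over millimetres. The wave reaches that distance at full strength, and our parietal recording confirms that it propagated. Unless we see bleeding or tissue damage extending into the counted fields, the wound is an unlikely explanation.

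Could drilling or thinning that delicate skull heat the cortex or trigger extra waves? It can, but saline cooling limits heating, and the shams undergo the same preparation. Their 90% positivity shows that surgery and tissue processing leave nuclear HMGB1 largely intact. An unnoticed wave in the shams would tend to shrink our difference.

We can reasonably conclude that a single pinprick-evoked spreading depolarization mobilises HMGB1 from neuronal nuclei in distant cortex by three hours. The positive fraction falls by 25 percentage points, or about 28% relative to sham. That is consistent with release, although nuclear counts alone do not tell us how much protein has left the cells and how much has moved into their cytoplasm.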